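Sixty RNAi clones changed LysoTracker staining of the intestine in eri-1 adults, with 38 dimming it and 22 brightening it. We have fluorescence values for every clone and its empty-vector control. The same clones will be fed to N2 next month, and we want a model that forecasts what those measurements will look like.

Give reversals their own class in the forecast. To see why, approximate each effect as a sum over tissues, E = Σ f_t(d_t), where d_t is depletion and f_t is that tissue's contribution. Uniform shrinkage follows if responses are linear and all depletions fall proportionally. But N2 neurons largely resist RNAi, so an opposing neuronal term can vanish, and f_t itself may change sign with depth. Either could flip a large E, though neither cause is established. Forecast many weaker hits and a few opposite ones, then probe those by RNAi dilution and tissue-restricted knockdown.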